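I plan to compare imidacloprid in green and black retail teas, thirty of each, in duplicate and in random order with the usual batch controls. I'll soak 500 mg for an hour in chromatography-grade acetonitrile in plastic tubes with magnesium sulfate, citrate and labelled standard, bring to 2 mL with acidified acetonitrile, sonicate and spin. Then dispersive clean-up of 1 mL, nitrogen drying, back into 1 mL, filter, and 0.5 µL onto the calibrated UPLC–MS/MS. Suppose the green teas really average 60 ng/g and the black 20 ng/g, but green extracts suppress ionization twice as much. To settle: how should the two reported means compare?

My first thought is whether the extra suppression would halve the green result, making the comparison 30 against 20 ng/g. But the labelled standard goes in at the start, and assuming it is labelled imidacloprid, it elutes with the analyte and is suppressed almost equally. The area ratio cancels that, along with clean-up and drying losses. A deuterated standard can elute slightly earlier, but I would need a very sharp change in suppression across the peak to lose much of the correction.

Could the signal become too weak? At 20 ng/g, I get 5 ng/mL in the extract and about 2.5 pg injected, normally measurable on a modern instrument. The green extracts supply three times that, so they still give more signal despite the suppression.

I also wonder about extracting dry leaves without water, since the standard cannot correct for residue left inside them. That could lower both means, and comparing a few prewetted samples would check it. However, erasing the contrast would require threefold poorer extraction from green tea, which seems unlikely after the same soak and sonication.

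I expect the reported green mean to be about three times the black, near 60 and 20 ng/g if extraction is complete. The extra suppression should cost some precision without appreciably changing that ratio.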